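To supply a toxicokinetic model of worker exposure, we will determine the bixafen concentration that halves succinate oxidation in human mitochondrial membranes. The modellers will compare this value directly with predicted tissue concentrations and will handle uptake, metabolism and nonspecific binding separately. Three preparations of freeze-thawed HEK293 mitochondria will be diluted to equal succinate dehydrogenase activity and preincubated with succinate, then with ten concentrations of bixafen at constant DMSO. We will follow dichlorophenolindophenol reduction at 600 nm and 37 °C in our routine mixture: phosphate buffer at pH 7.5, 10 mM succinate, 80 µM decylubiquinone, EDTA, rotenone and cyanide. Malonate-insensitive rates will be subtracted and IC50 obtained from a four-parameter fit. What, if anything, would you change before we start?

Electrons leave succinate at the flavin of complex II, cross its iron-sulfur centres and reach the ubiquinone pocket, where bixafen binds. Succinate acts at a different site, so using 10 mM should not outcompete the inhibitor, and your preincubation helps displace inhibitory oxaloacetate.

In tissue, the next acceptor is the membrane's own ubiquinone. In your cuvette, it is mainly 80 µM decylubiquinone, which uses the pocket that bixafen must occupy. To the extent that they compete, your IC50 depends on how much of this artificial substrate you add. That is acceptable for ranking compounds, but your modellers will treat it as a property of human membranes, and their corrections do not cover competition.

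Could electrons escape elsewhere? Rotenone blocks complex I and cyanide blocks the exit through complex IV, so little should be lost there. Some may reach the dye without passing through the pocket, but a freely fitted lower plateau should absorb that. Malonate subtraction removes reduction unrelated to the enzyme.

Bixafen itself will partly dissolve in the membranes, but binding is being handled separately, so reporting protein concentration serves that purpose. Constant DMSO takes care of the solvent.

That leaves the quinone. Varying it would yield an inhibition constant, but converting that into half-inhibition in tissue would require the effective native quinone concentration and affinity, which you lack. It is more direct to let the membranes supply their own.

I would therefore omit decylubiquinone and the dye, add oxidized cytochrome c, and follow its reduction at 550 nm, keeping everything else. This brings in complex III, which belongs to the native route of succinate oxidation anyway. Before the full series, check that each preparation gives a linear, malonate-sensitive rate large enough to titrate. I am fairly confident that this value will suit the model better, though I cannot say how far it will differ from the routine one.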